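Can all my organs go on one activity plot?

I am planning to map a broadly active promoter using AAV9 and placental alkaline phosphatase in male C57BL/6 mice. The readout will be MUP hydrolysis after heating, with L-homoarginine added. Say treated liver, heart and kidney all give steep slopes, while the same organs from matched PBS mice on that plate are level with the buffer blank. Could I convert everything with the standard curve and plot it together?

Yes. Kidney needs special handling when it reads high without vector, as it does in male C57BL/6 mice under the usual protocol of an hour at 65 °C plus L-homoarginine. In your scenario, however, the matched PBS kidneys are level with the blank, so that background is absent from your setup. The increase in treated kidneys can be read just like the increases in liver and heart. Subtract the blank, convert the slopes with your standards, normalize to protein, and plot all three as reporter activity.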